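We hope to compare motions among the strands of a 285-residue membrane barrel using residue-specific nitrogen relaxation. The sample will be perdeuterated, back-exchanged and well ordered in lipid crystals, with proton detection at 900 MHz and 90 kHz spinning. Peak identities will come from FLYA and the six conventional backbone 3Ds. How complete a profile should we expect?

Each rate needs an address, and you are deducing hundreds of addresses from chains of resemblance. Such chains break wherever two candidates look the same, even when both are measured well. Here, shared amide positions probably confuse the grouping of carbon shifts, while similar carbons offer competing neighbours. You may get identities for only a quarter of the residues, leaving whole strands out of your comparison. That fraction is a rough guide from sparse evidence.

You can hope for about half by planning one more pair of spectra from the beginning. Test sensitivity briefly after (H)CANH, then add either the 4Ds (H)COCANH and (H)(CO)CACONH, signal permitting, or the nitrogen-linking 3Ds (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Additional spectra are likely to help much less. Once reruns with subsets of the peak lists show coverage flattening, continue by hand, and confirm each stretch before attaching rates to it.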